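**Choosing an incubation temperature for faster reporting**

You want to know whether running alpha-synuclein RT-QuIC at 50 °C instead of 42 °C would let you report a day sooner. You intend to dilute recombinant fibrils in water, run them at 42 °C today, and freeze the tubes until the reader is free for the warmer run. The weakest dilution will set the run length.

**Problem:** Only the warmer run gets thawed dilutions. Freezing recombinant fibrils in water shortens lags in one RT-QuIC assay, especially at low doses, so you could credit temperature with time saved by freezing.

**Fix:** Prepare fresh dilutions for both temperatures, using one diluent and identically stored stock. If you will test cerebrospinal fluid (CSF), also spike one low dose into several donors' seed-negative CSF beside water at each temperature. CSF can accelerate or inhibit seeding, and donors can differ by hours.

Choose the temperature from these matched runs, and let the slowest donor set the run length.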